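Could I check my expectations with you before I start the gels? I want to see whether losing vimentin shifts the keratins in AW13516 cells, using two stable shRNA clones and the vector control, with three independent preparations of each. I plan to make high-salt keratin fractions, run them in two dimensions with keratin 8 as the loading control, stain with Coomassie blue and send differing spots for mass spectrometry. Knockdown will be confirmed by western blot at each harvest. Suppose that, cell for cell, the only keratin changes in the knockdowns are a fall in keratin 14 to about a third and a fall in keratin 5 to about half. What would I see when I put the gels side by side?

You'd see the same overall pattern on all the gels, with two spots, or short trains of spots, clearly fainter in both knockdown clones. Relative to keratin 8, keratin 14 would be about a third of its control intensity and keratin 5 about half. Keratin 14 should sit near 50 kDa on the acidic side, and keratin 5 near 58 kDa at a more basic position.

My first thought is whether keratin 8 is a safe reference, since it's a keratin itself. It would only mislead you if it changed too, and in the case you describe it stays constant per cell. If you load equal protein, it and the other unchanged keratins may look somewhat stronger in the knockdowns because they make up more of the fraction, but taking the ratio to keratin 8 cancels that.

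Twofold and threefold drops in abundant proteins are well within reach of Coomassie densitometry on unsaturated spots, and mass spectrometry should identify them as keratins 5 and 14. I'd go ahead with the gels.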